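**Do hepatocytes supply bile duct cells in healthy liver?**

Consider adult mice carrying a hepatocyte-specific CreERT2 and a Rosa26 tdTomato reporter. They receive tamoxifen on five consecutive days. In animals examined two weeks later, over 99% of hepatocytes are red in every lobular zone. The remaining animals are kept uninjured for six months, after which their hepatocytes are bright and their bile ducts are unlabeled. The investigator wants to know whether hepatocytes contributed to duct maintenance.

Score the ducts directly, dividing tdTomato-positive duct cells by all duct cells examined in each mouse, and take the result at face value. The nearly complete labeling of hepatocytes at baseline justifies doing so.

Negative traces become unreliable when weak or brief induction leaves most of the starting population unrecombined. Reporters can then differ greatly in how many cells they mark, and a second one is needed before a fate is excluded. Here recombination is effectively saturated, including beside the portal tracts. Any appreciable supply of duct cells from hepatocytes would carry the label, so breeding in another reporter would add little.

Proceed with routine histology. Identify ducts by CK19 and hepatocytes by HNF4α, sample portal tracts from several lobes, and resolve apparent double-positive cells in individual optical sections. Treat each animal as one replicate, and report the number of cells scored alongside the baseline labeling.

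If the counts confirm unlabeled ducts, conclude that hepatocytes made no detectable contribution over six months. This conclusion applies to healthy liver, since injury can change cell fates.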